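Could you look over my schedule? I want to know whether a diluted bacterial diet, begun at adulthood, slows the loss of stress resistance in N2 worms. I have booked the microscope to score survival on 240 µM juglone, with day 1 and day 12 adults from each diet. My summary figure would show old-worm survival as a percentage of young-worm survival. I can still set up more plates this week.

Add days 3, 5 and 8 for both diets, and express later survival as a percentage of each diet's own observed peak. Juglone resistance can be lowest on day 1 and highest near day 3, with day 12 in between. Your present figure could show more than 100% retention in worms that have declined considerably. Plot absolute survival too, since diet might change the peak's height or timing.

Begin with a pilot of dose and staging. The reversal is known from one lab's wild type on FUdR, and early trends vary elsewhere. Cut back to day 3 versus old only if both diets peak near day 3.

For the main run, start cohorts on different dates so that every group goes onto the same fresh juglone batch at once. Log hours since the last molt, as even day 2 animals can outlast day 1 animals. Count survivors hourly in at least three biological replicates of twenty worms per age and diet.

Keep adults on 25 µM FUdR so that internal hatching doesn't selectively kill the reproductive groups. Repeat your early juglone and heat comparisons without it, because the drug can itself improve heat survival.

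Those heat comparisons, on plates at 37°C, give you a stress that needs no uptake, and early adults should beat old ones. Also run 2–4 mM paraquat with daily scoring, where you may see a day 3 peak without such a weak day 1. If only juglone reverses the order, report that as specific to the assay.

Finally, check pumping and dye permeability, and rerun any odd ranking before proposing a cause. Fast-feeding young worms might take in more juglone, but that hasn't been tested. Early gains can also reflect real protection: under some liquid assay conditions, resistance grows until roughly day 6 at 42°C and day 10 in severe peroxide, and the peroxide gain persists when feeding is impaired.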